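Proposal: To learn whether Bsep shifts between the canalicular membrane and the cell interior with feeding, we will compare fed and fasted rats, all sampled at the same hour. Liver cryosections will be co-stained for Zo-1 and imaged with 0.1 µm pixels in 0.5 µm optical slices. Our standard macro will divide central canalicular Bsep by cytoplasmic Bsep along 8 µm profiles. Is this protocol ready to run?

Review: Circadian variation would ordinarily be my first query, but sampling at one hour removes it. What remains is a measuring window placed where the labeled structure is present only intermittently. In a thin section, such a window records accidents of position, and these compete with the change being sought.

The macro's central window may land among microvilli or in clear lumen, and it will read the latter as transporter loss. This probably accounts for the poorer performance of center ratios in cholestasis. Any shift with feeding may well be subtler, so a real response could be dismissed.

Please revise the macro before starting, so that it reads Bsep on the tight-junction peaks and passes over the center. It should accept only profiles with two Zo-1 peaks within 15% in height and a valley below 20% of the lower one. On both sides, it should sum a 0.5 µm window on the peak (M), the next 0.5 µm outward (N), and a deeper 1 µm window (F). Check that known retrieval lowers M/(N + F), then compare that value between fed and fasted animals.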